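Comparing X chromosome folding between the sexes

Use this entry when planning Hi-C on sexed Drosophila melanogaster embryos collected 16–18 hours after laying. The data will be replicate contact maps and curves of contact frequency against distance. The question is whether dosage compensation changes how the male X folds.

Male X contacts come from a lone chromosome, whereas female X and autosomal contacts come from paired homologs. Expect a male X log-log slope about 0.1 less negative.

1. Downsample raw reads to equal coverage to exclude depth. The pairing difference remains.
2. Fit log contact against log distance over 50–375 kb for both Xs and the autosomes. Separate active from inactive chromatin, because active regions decay more slowly anyway.
3. Report the shift without a cause until you have perturbed pairing or compensation alone, since either could contribute.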